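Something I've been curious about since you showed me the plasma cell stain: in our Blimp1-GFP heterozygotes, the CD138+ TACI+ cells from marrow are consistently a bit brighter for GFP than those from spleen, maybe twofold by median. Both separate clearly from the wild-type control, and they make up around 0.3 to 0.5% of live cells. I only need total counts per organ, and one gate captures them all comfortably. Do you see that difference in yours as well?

That difference is expected with this reporter. Blimp1 rises as plasma cells mature, and marrow is enriched for mature, long-lived cells, while spleen contains more GFP-intermediate plasmablasts. A twofold shift fits that well, and your frequencies are reasonable too.

Since one gate captures both populations clear of the wild-type control, I'd keep it and carry on. Multiply the fraction of live singlets in the gate by the total live count for each organ, taking both from the same suspension after any red cell lysis. For marrow, use the same bones each time and report per femur or per femur plus tibia.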